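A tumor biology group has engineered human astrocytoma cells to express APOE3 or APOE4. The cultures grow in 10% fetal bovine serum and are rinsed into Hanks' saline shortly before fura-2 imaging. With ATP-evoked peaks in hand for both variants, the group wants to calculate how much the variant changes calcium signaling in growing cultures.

Let P3 and P4 be the peaks in serum, and W3 and W4 the changes caused by removing it. Recording in saline then gives:

Measured difference = (P4 − P3) + (W4 − W3).

Identical rinsing cancels out only if W3 = W4. In immortalized astrocytes, withdrawal can more than double APOE3 peaks within minutes while APOE4 barely moves, driving the measured difference toward zero. To obtain P4 − P3, keep 10% serum in the washes, bath and ATP. The effect is unestablished in astrocytoma, so estimate each W separately from sister coverslips given five serum-free minutes.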